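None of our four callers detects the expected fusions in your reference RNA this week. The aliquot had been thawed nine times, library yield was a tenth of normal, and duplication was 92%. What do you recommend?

I'd remake the library from a fresh aliquot of reference RNA. Nine thaws have probably degraded this one, and a tenth of the usual yield with 92% duplication means too few distinct molecules reached the sequencer. Deeper sequencing or looser caller settings won't recover them.

1. Check the other libraries in the batch. Normal yields point to the aliquot, while poor yields throughout suggest reagents, bead cleanup or the thermocycler.
2. Measure the old and fresh aliquots by Qubit and TapeStation or Bioanalyzer. A lower concentration or DV200 in the old one supports the diagnosis. Intact reference RNA should have a DV200 above 70%, though FFPE controls run lower.
3. Prepare the fresh RNA at your usual input and PCR cycle number, ideally beside a sample that worked before. Confirm normal yield and fragment size before sequencing.
4. If good RNA also gives a poor yield, repeat with fresh reverse transcription reagents, adapters, beads and ethanol. If the library looks normal but fusions are still missing, run an old successful FASTQ through the pipeline and verify the control's identity.

Hold this batch's results, particularly the negatives, because its positive control failed. Repeat any clinical samples alongside a passing control. When you open the new stock, divide it into single-use aliquots in low-binding tubes and store them at −80 °C.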